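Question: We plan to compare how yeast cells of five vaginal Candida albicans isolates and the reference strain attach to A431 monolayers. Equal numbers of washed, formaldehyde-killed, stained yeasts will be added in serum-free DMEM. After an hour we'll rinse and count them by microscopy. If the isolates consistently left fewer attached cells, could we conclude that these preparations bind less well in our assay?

Best answer: Several strains sharing one customary medium does raise a question, because a setting that favours the standard can keep the others from showing what they can do. The repair enzyme APE1, for unknown reasons, barely cuts certain DNA lesions in its usual buffer but cuts them in another. With live Candida, most vaginal isolates filament poorly in serum-free DMEM while the reference does well, which is why damage comparisons belong in serum-free, phenol red-free RPMI-1640.

That distortion requires fungi that grow in response to the medium. Yours will be dead before they reach it, so none can form hyphae, including the reference. Keep the DMEM, compare attached yeasts per epithelial cell across independent preparations, and report a consistent deficit as weaker attachment of the fixed yeast cells.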